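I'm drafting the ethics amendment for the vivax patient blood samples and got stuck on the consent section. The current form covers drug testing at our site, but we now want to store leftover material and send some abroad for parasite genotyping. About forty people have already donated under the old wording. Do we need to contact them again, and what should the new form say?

Plan on contacting them again, unless your ethics committee grants a waiver. Consent for local drug testing is unlikely to cover storage, export or genotyping. In the amendment, propose re-consent for everyone reachable and request a waiver for those you cannot trace after, say, three documented attempts, explaining that only parasite DNA will be analysed. If the old form promised destruction, tell the committee. Hold those samples unshipped until it decides, and exclude anyone who declines.

The new form could say: "With your permission, we will store your leftover blood at [site] for [number] years and send some to [institution, country] to study the malaria parasite's genes. Your own genes will not be studied. Samples will carry a code instead of your name. Parasite results may be shared in public databases. Refusing will not affect your care. You may contact [person] to have remaining samples destroyed, although data already shared cannot be withdrawn."

Add who holds the code key, the small privacy risk, whether results are returned and any commercial use. Give separate yes or no boxes for storage, overseas genotyping, future ethics-approved malaria research and recontact.

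Ask the receiving lab whether sequencing will capture human reads, and state how those will be discarded. Start the material transfer agreement now, and check export permits and Nagoya Protocol requirements, as these can take longer than the amendment.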